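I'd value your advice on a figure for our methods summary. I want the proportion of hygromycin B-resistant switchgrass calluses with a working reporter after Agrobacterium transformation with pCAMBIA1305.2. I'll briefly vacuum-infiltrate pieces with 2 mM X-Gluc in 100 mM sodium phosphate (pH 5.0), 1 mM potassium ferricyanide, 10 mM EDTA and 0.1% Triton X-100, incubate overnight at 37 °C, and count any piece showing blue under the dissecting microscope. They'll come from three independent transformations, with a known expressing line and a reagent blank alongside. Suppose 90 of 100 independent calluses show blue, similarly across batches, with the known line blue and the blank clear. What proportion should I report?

X-Gluc turns blue when any β-glucuronidase cleaves it, so the stain is specific only when the reporter is the sole enzyme appreciably active. The GUSPlus gene in your vector has an intron, which deals with lingering Agrobacterium. The buffer is the difficulty. Plants have their own β-glucuronidase, which is most active around pH 4 to 5 and is largely suppressed at the usual staining pH of 7. Overnight at pH 5.0, with any blue counted, callus lacking a working reporter could well score positive.

Would your controls reveal that? The known line would be blue either way, and the blank contains no plant enzyme. All three batches would share the background, and hygromycin resistance doesn't guarantee an intact, expressed reporter.

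So I wouldn't report 90%, because it may be an overestimate and these data can't say by how much. Stain fresh pieces of the same calluses at pH 7.0, alongside untransformed callus of the same genotype and age. Once that control stays clear, report the proportion that turns blue.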